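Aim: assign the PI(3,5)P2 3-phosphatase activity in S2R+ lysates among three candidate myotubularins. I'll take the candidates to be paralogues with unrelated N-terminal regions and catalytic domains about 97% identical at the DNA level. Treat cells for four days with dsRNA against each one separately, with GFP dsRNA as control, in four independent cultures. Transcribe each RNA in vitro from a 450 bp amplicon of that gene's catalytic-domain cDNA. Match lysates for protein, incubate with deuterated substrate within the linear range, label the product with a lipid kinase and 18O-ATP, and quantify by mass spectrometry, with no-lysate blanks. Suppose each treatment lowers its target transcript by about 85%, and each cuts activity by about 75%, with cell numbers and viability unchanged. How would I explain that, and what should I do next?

Start with the arithmetic. If three enzymes contributed independently and each knockdown were specific, the losses should total no more than about 100%, and yours total 225%. Either the proteins depend on each other, or each treatment removes more than its intended target.

The dsRNA design strongly favours the second explanation. Dicer cuts long dsRNA into siRNAs of about 21 nucleotides. At 97% identity, your 450 bp region differs between paralogues at only about 14 positions, so roughly half of the siRNAs will match another paralogue perfectly, and some mismatched ones will work too. That is ample to silence all three genes. The GFP control cannot reveal this, and measuring only the intended transcript would make each knockdown look successful.

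Myotubularins can form heteromers, so interdependence is a fair alternative. However, it would require nearly all the activity to depend on all three proteins, whereas cross-silencing is expected from the sequences alone. You cannot infer a complex from these data.

Most likely, you have performed the same triple knockdown three times. The result suggests that the group supplies at least about three quarters of the measured activity, but it does not say whether one, two or all three members are responsible. First measure all three transcripts in every treatment using paralogue-specific primers, where I expect each dsRNA to have lowered them all. Then make two non-overlapping dsRNAs per gene from the unrelated N-terminal coding regions or UTRs, screening out shared matches of about 19 nucleotides or more. Confirm that each spares the other two transcripts, and repeat the assay with single, double and triple knockdowns. Finally, confirm the assignment by rescue with an RNAi-resistant construct, alongside a catalytically dead version.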